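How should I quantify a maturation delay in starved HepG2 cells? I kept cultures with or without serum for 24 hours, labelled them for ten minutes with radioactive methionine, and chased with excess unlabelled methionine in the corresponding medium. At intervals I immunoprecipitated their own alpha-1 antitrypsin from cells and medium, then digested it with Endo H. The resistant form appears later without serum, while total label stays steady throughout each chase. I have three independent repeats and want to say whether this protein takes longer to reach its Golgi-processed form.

Use the ordinary comparison of Endo H resistance over time.

Starvation experiments need extra care when cargo is held in the ER and freed by a trigger such as biotin. The treatment might slow the freeing step, making every cargo on that system look late. One then needs an unrelated release mechanism and a cargo with no trigger. You are already following the cells' own protein from its synthesis, with no artificial retention, so there is no release step to distort your timing.

Here is how to proceed.

1. Quantify the sensitive and resistant bands from an unsaturated phosphorimager scan, subtracting local background. Scale the values for the proportion of each lysate and medium sample loaded.

2. At each time, add resistant signal in the cells to resistant signal in the medium. Secreted molecules have already passed through the Golgi, and leaving them out would understate maturation.

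3. Divide that sum by all labelled antitrypsin in cells and medium. Using a fraction allows for different amounts of synthesis during the pulse. Your steady totals also argue against degradation distorting the curves.

4. Plot the fraction against chase time for each repeat. Fit A × (1 − exp(−kt)), where A is the plateau, and include an initial lag if the residuals call for it.

5. Calculate the time to half the plateau as ln(2)/k, plus any lag. Report the plateau too, since slower processing and incomplete processing are different findings.

6. Pair the starved and fed cultures from each repeat. Average their log half-time ratios, calculate a confidence interval across the three repeats, and transform back to a fold change.

If that interval supports a longer half-time, conclude that serum withdrawal delays the arrival of newly made alpha-1 antitrypsin at its Golgi-processed form. This interval includes folding, transport and glycan processing, which matches the question you asked. Your existing gels are the right data to answer it.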